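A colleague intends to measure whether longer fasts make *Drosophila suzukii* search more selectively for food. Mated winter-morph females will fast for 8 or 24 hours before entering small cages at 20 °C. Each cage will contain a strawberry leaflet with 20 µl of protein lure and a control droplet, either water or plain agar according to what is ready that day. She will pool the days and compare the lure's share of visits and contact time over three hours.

The change this plan most needs is to stop pooling the two controls. In this type of assay, starved females give agar at least five times the visits that they give water, and more than ten times the contact time. A protein lure such as combi-protec does not clearly outscore agar. If one fasting group happened to get agar more often, a difference between controls could pass for an effect of hunger.

She should begin by checking, in cages without flies, that her agar droplets retain their shape for three hours. A concentration near 12% is the place to start, as the response to thinner gels is uncertain. Water lasts only 60–90 minutes, so she also needs a schedule for topping it up.

She should then verify that her winter morphs show their known preference for yeast over agar. Success will demonstrate sensitivity to a strong preference, without guaranteeing that a subtle fasting effect is detectable.

For the main experiment, each fasting group needs three pairings of equal-volume droplets, with about eight cages for each. These are lure with agar, lure with topped-up water, and agar with topped-up water. The third belongs in both groups because it has yet to be shown how the gap varies with fasting time or strain. All pairings should be spread evenly across days.

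The fasting groups should be compared within each pairing. Agar counts from the cages without lure cannot serve as a correction, since winter morphs seldom go to agar when food lies next to it. Nor is there a firm basis for treating agar as the more truthful control.

I recommend proceeding with these changes. If agar and water prove similar, she should standardize on replenished water. If agar comes out ahead and alters her conclusion about the lure, she should report the fasting effect against each control separately and try an inert bead to find out whether any object draws the same interest.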